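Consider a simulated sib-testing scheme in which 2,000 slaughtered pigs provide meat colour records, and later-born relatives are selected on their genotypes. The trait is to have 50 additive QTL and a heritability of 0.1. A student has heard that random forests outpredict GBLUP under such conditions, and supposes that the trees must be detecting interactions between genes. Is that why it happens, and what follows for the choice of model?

A tuned forest does outpredict GBLUP in pig-like simulations of this sort, but gene interactions cannot be the reason, because the simulated trait contains none. The advantage depends on having few QTL. It is present at about 50, is larger with limited records and low heritability, and disappears by 100.

The likely explanation, which remains unproven, is that trees make their first splits on markers close to large QTL, whereas GBLUP treats the genome as a collection of many small effects. On that account the benefit comes from concentrating on a few regions, and a sparse linear model such as BayesB could equal or surpass the forest.

For the sib test, fit all three. Tune on a replicate kept for that purpose, train each model on the same slaughter records in the other replicates, and correlate predictions with the later-born animals' true breeding values. Calculate each model's paired difference from GBLUP and its standard error. Select on BayesB if it matches the forest, and on the forest if it stays ahead.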